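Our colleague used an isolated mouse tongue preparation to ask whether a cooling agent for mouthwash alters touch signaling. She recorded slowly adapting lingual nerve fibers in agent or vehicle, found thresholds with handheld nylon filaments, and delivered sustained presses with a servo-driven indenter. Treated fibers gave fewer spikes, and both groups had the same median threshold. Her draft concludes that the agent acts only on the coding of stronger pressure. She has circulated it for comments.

This conclusion could present a loss of light-touch sensitivity as a pure change in gain. Successive filaments commonly differ 1.5- to 2.5-fold, so a fiber can need half again as much force and still respond to the same one. That shift could itself reduce firing during presses.

She should use the indenter to apply a continuous ramp under force feedback at each fiber's most sensitive point, taking the force at the first spike as threshold. She can pilot 0 to 100 mN over 10 seconds, slowing it if firing begins immediately, then hold tip and rate constant. Silent fibers count as above the maximum. The word "only" requires a confidence interval for the threshold difference that rules out a meaningful change in each fiber class.

The ramp's advantage rests on indirect evidence, which she can check by testing fibers both ways without pooling the values. Meanwhile, she should compare the weakest effective presses and write: "Evoked firing fell. Filaments detected no threshold change, but a shift remains possible."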